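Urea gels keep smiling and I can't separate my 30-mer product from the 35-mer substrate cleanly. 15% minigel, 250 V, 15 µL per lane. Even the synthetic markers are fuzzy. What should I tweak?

Your gel is probably running too hot in the middle, so drop to about 150 to 180 V and fill the outer tank to spread the heat. Also cut the load to 3 to 5 µL, since there is no stacking gel to sharpen a deep sample. A 15% minigel should separate 30 from 35 nucleotides comfortably.

Pre-run for 20 to 30 minutes in fresh 1× TBE, then flush each well with a syringe immediately before loading, because leached urea blurs even clean markers. Mix samples with at least an equal volume of formamide and EDTA loading buffer, heat for three minutes at 95 °C (70 °C for RNA) and chill. Use the central lanes, put loading buffer in the empty ones, and run the bromophenol blue to the bottom. Leave out xylene cyanol if you image by fluorescence, as it runs near your product and can mask it.

Try this with markers alone first, loading 3 and 15 µL side by side. If both remain fuzzy, suspect the gel, and cast one with fresh acrylamide, urea and APS, allowing an hour to set. If only your reactions smear afterwards, remove salt by ethanol precipitation with glycogen. If the bands are sharp but still too close, move to 20% or a longer gel.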